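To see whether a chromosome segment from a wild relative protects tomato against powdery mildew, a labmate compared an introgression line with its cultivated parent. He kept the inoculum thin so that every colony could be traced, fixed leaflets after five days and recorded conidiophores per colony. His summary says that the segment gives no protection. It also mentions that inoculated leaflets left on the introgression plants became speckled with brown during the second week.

The summary goes further than the measurement allows. His assay is suitable for early colony growth, but the browning began after he had fixed his samples. Thin inoculum may itself have slowed that reaction, leaving the fungus all the living tissue it needed.

I would repeat the work with both genotypes at around 100 conidia/mm², sampling on day seven, and carry the thin inoculation along for comparison. That dose and date have support from just one Arabidopsis mutant. For tomato, he should first watch when speckling starts at several doses, then sample some three days after onset.

He needs trypan blue-stained leaflets from at least ten plants of each genotype. On each, he should count mature conidiophores in five randomly placed fields and divide by their combined area, as individual colonies will no longer be traceable. Brown and empty fields must stay in, because skipping them inflates sporulation.

Uninoculated plants will show whether the speckling requires infection. A negative verdict becomes credible when independent inoculations show no reduction despite lesions forming well ahead of sampling.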